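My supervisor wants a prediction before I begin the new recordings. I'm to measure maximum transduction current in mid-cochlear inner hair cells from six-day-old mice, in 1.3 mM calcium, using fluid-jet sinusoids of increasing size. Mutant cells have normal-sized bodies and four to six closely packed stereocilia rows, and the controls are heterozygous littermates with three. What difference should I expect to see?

It's tempting to predict more current from more rows. But the change that adds possible contributors also changes the object through which I must stimulate them. If that object passes force along badly and breaks under strain, I have two ways to read low, by failing to engage it fully or by wrecking it. There may be no good setting in between.

For these mutants, a mild jet will probably leave some rows understimulated, and a fierce one can split the bundle before all the channels are recruited. The controls should saturate safely. So I might see little difference even if the mutant's true maximum is larger. I can't predict the size of the shortfall, as the evidence comes from only one mutant line.

To make the result interpretable, I'll cap the sinusoid below the level that parts rows in pilot cells and let an excitatory offset do the further recruiting. My trial sweep will have two identical bursts, each five cycles at 50 Hz, with a 100 ms step toward the tallest row between them. I'll start that step at a quarter of peak drive and nudge it upward until the second response stops rising, checking cohesion as I go. I'll also run the pair without it.

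My prediction will concern the second response divided by the first. Controls should give about one, with flattened peaks. If the offset uncovers current that the sinusoid misses, mutants should give more than one, and I'll use their largest reproducible response to estimate the maximum.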